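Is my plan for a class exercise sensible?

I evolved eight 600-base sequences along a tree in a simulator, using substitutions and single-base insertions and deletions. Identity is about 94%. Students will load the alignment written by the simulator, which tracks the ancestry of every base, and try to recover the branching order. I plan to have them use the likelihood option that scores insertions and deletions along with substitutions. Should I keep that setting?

Yes, keep it.

The time to hesitate is when a program such as ClustalW has estimated the columns. It can collapse unrelated residues into one column, forcing an indel model to invent a history for them. Even sequences as similar as yours can then give slightly better topologies with gaps treated as missing.

Your students are loading the simulator's own record of homology, so nothing has been collapsed. Your events are also one base long, which suits a model that scores columns independently. The gaps carry real evidence about the tree, and ignoring them would waste it.

Have the class load the file unchanged, select the substitution model matching your simulation, enable the indel option, and search for the maximum-likelihood tree. They can then bootstrap the columns for support and compare their splits with those of the generating tree. Expect the correct topology more often than with gaps ignored, although any single dataset can still miss a short internal branch. Run your file once before class so that you know what they will see.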